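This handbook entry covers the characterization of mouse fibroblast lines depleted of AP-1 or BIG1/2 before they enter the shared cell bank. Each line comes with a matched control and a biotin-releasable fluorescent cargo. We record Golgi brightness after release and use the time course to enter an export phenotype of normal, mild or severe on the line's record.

1. Measure both lines with and without nocodazole (10 µM, from four hours before release onward), because microtubule-dependent tubules can empty the Golgi despite failed sorting.
2. Confirm that treated controls export, since this approach rests mainly on HeLa cells.
3. Compare depleted-to-control ratios of exit time constants, measuring all stacks. A higher ratio in nocodazole suggests a hidden defect, without quantifying normal traffic.
4. Inspect untreated cells for excess tubules mixing normally separate cargoes before recording "normal" or "mild", because speed alone cannot demonstrate correct sorting.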